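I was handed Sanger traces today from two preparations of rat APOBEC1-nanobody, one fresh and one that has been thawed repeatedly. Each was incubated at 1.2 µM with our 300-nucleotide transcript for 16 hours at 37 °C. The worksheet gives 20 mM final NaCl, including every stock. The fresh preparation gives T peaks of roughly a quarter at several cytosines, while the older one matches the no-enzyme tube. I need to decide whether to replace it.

A blank would mislead me if the tube had been salty or cool, since this enzyme can appear dead at 75 mM NaCl or 25 °C. Labs disagree on that, so I would check with a salt series before changing buffers. But these tubes held 20 mM in total at 37 °C, and the fresh protein worked alongside. I can read the traces as usual: T/(C+T) near 25% is healthy, and the older preparation has lost much of its activity. I will replace it and freeze single-use aliquots.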